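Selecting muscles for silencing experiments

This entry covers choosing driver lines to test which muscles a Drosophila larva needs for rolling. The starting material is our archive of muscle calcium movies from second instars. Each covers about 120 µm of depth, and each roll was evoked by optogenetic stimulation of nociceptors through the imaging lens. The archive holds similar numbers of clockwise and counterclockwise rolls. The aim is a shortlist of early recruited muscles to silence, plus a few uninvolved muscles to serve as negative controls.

1. Tally visible phase separately from direction, before excluding anything. Larvae roll toward the stimulated side, so expect around 80% of the archive to show muscles contracting into the C-bend. The even mix of directions does not correct this. A muscle that looks idle may work during the phase we seldom see, making it a poor negative control.

2. Obtain relaxing views before choosing controls. Drive the Goro command neurons, which act downstream and can yield both views, or plan on roughly six nociceptor-evoked rolls for each one. Count the yield as you go, because the estimate has a narrow basis and may not hold for other triggers or lighting.

3. Film new rolls at about 60 frames per second. A full turn takes only around 1.6 seconds, so recruitment is rapid.

4. Require both brightening and shortening to score activity, since movement alone can alter brightness. For several recognizable muscles, verify that tracked ΔF/F climbs on approach to the bend.

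5. Put rolls on a common scale so that fast and slow turns are comparable. Use phase = (t − t0)/T, with t0 the moment a middle segment's ventral midline is centered and T the interval until its next centering.

6. Keep the two views apart, and rank early targets from contracting views only, because these show recruitment. Do not log disappearance into the bend as switching off, as muscles merge visually there.

7. Confirm the sequence to catch identification errors. Matching muscles in different segments should fire nearly together. The wave should pass from ventral to dorsal along one flank and back down the other, mirrored for the opposite roll direction.

8. Inspect every proposed control in both views. Until then, list it as "undetected in the visible phase." Take particular care with transverse muscles, which can look silent in contracting views yet may brighten near the stretched side in relaxing ones.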